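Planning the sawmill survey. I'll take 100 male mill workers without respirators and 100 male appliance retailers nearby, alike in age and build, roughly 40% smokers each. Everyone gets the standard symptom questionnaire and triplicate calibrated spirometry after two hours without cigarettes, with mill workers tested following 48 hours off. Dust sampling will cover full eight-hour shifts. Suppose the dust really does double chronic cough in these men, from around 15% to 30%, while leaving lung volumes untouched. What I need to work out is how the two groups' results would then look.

I should see about 30 mill workers with chronic cough against about 15 retailers, with FEV1, FVC and their ratio much the same in both groups. That is a prevalence ratio of 2, with a rough 95% interval of 1.15 to 3.5, and an excess of 15 percentage points, with an interval of roughly 4 to 26. Those exact counts would give a p value near 0.01.

The counts will vary by chance, typically by four or five among the mill workers and three or four among the retailers. With 100 per group, I have roughly a 70–75% chance of reaching significance at the 5% level, so the mill should nearly always come out higher, though about one survey in four would miss significance.

Could smoking or other differences between the men distort this? They would have to be unevenly shared, and the groups are alike in sex, age, build and smoking prevalence. Even if smokers coughed at 25% and nonsmokers at 8%, a ten-point imbalance in smoking would shift cough prevalence by less than two points. Previous dusty jobs would likewise need to be far commoner in one group to rival a 15-point gap, and nothing here suggests that. The comparison is a fair one.

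For spirometry, assuming a standard deviation of roughly 0.5 L in FEV1, the difference between group means should usually fall within about 0.14 L of zero. The 48 hours off limits acute effects of a shift, and the cigarette restriction applies equally to both groups. Normal volumes alongside more cough make physiological sense, because dust can irritate the large airways and increase mucus without measurably narrowing them.

I would report about twice the prevalence of chronic cough at the measured full-shift dust concentrations, with no detectable difference in lung function.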